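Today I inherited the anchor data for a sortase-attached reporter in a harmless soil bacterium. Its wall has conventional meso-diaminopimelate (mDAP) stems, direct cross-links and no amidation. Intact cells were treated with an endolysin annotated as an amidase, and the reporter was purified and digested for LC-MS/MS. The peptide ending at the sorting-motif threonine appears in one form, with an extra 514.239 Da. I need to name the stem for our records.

The telling detail is that this mass requires three alanines on one stem. Three Ala at 71.0371 Da each, one Glu at 129.0426 Da and one mDAP at 172.0848 Da total 514.239 Da.

With intact cells and an annotated enzyme, I would consider loss of L-Ala, as can happen when CD27L digests C. difficile. A shortened stem can then pass for an ordinary one of the same formula. But a conventional stem lacking position 1 holds at most two alanines, and this wall has no bridge to supply another. All five positions are present, so the usual amidase reading stands.

I will annotate the N-terminal losses of 71.037 and 200.080 Da and the C-terminal alanine loss of 89.048 Da. Then I will check attachment through mDAP using threonine-containing y ions shifted by 172.085 Da, excluding peaks that the reporter itself explains. I will record a pentapeptide beginning with L-Ala, with stereochemistry inferred from known wall chemistry.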